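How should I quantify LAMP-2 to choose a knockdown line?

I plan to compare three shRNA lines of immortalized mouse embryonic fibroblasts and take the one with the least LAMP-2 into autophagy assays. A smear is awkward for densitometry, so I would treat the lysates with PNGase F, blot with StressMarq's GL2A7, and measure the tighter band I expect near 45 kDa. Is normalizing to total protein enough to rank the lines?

Total protein is a fine denominator, but you may have no band to measure. In these cells, GL2A7 loses its LAMP-2 signal after PNGase F, so even your control line could look like a perfect knockdown. A blank digested lane says nothing about abundance, size or completeness of digestion. Results differ between labs, so check your own conditions before ranking anything.

1. Take lysate from the non-targeting control line, where LAMP-2 should be plentiful. Denature it according to the enzyme supplier's instructions and divide it equally.
2. Add PNGase F to one half and buffer to the other, then incubate them identically. The mock shows whether handling alone costs you signal.
3. Run duplicate pairs of lanes. Probe one pair with GL2A7 and the other with a LAMP-1 antibody that tolerates digestion, such as C54H11.
4. Read the controls first. The mock should show LAMP-2 at about 100-110 kDa, and digested LAMP-1 should shift down. Fix the blot or digest if either fails.
5. Look for LAMP-2 near 40-50 kDa in the digest. Estimate its position as 0.11 kDa times the number of residues in the mature chain, plus some allowance for O-glycans. A band there means you can keep GL2A7.
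6. If that lane alone is empty, try an antibody validated on deglycosylated mouse LAMP-2, starting with one against the unglycosylated cytoplasmic tail of your isoform. Put it through the same check. A swap could help if GL2A7 has stopped binding, but may not if the protein itself is being lost.

For your ranking, though, you can do without the digest, because GL2A7 works on untreated lysate. Load within the linear range, box the whole smear, subtract background, divide by total protein and express each line relative to the control. Choose your knockdown line from those undigested lanes.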